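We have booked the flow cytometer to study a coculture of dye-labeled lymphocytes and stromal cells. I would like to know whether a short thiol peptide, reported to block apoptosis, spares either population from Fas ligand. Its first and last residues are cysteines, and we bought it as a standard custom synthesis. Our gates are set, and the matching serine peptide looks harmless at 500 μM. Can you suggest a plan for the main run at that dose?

Hold the main run until you have checked the peptide's termini against the original methods. Standard synthesis usually leaves them free, shown as H- and -OH, while the protective compound may have carried Ac- and -NH2. Without those caps, anticipate extra dead cells at 500 μM and little protection. Your serine peptide offers no reassurance because it lacks the thiols.

If the ends are free, replace both peptides with acetylated, amidated versions. Reduce the capped stock for 30 minutes at 37°C with at least one dithiothreitol per disulfide, verify by a reductant-corrected Ellman's assay, and equalize carryover.

Because the toxic threshold is unknown and the evidence limited, expose unchallenged cocultures to 10–600 μM under your final conditions, including the old lot for comparison. Use counting beads, since percentages miss cells that have disintegrated. For each population, convert live counts using 100 × (treated − blank)/(untreated − blank). Choose doses leaving both at approximately 90% or higher, and add them with the ligand. Confirm dye exclusion with ATP measurements in parallel monocultures.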